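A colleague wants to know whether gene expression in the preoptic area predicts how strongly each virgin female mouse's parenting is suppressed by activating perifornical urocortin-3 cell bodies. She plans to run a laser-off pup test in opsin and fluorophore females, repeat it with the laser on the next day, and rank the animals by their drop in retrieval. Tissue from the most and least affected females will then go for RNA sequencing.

The ranking is at risk before any tissue is collected. Virgins introduced to pups without stimulation keep retrieving when these neurons are later activated, so she could end up sequencing the extremes of noise.

She should withhold all pup exposure, including screening, until the first stimulated test. ON, OFF, ON is a workable order, with about fifteen females per group, identical light delivery in controls, and fixed gaps of at least 24 hours. She should test the group-by-session interaction, expecting the deficit mainly in session three.

Individual scores need further support. OFF-to-ON changes must vary more among opsin females than controls, and must not be explained by locomotion, opsin expression or fibre placement. She can then try d = OFF − second ON, for both fraction retrieved and fraction of time in the nest with pups. For each, z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. The average of the two z values is a provisional score, and OFF is not a pre-stimulation baseline.

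My recommendation is to stimulate first and commission sequencing only once those checks pass.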